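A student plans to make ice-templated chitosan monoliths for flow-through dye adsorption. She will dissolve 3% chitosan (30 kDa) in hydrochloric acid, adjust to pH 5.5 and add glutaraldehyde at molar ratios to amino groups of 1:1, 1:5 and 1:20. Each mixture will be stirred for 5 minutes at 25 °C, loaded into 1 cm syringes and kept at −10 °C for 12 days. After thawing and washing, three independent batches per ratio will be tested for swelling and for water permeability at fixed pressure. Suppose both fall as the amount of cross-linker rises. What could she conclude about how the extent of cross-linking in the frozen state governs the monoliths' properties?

She could conclude that more glutaraldehyde gives less swollen, less permeable monoliths by this procedure, but she could not attribute that to cross-linking in the frozen state. The richer mixtures will probably gel before they freeze.

Ice templating depends on the order of events. Ice must first grow through a liquid, pushing the polymer into concentrated regions between the crystals. Cross-linking then fixes those regions as walls, and thawing leaves connected channels.

Glutaraldehyde reacts quickly with chitosan at pH 5.5 and 25 °C. A 3% solution contains roughly 0.15 M amino groups, and each 30 kDa chain carries about 150 of them, so only a small fraction must form bridges to make a network. At 1:1, gelation is likely within minutes, possibly during stirring. The syringes then need further time to cool and may stay supercooled at −10 °C, so the 1:5 mixture may also set first. The 1:20 mixture has the best chance of freezing while still liquid.

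Ice growing in an existing gel is constrained by the network and tends to leave smaller, poorly connected pores or cracks. The series would therefore probably compare a true cryogel at one end with a frozen and thawed ordinary hydrogel at the other. That difference could itself lower both permeability and water uptake. Denser cross-linking may contribute, but these measurements cannot separate the two effects, and neither replication nor 12 days in the freezer undoes early gelation.

She should first time gelation at each ratio by tilting a vial. She can then chill the solutions, mix briefly and nucleate ice promptly, lowering the pH or glutaraldehyde range until every mixture freezes well before it sets. A slower cross-linker, such as a diglycidyl ether, is another option. With pore imaging and a measure of the cross-linking achieved, that series could answer her question.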